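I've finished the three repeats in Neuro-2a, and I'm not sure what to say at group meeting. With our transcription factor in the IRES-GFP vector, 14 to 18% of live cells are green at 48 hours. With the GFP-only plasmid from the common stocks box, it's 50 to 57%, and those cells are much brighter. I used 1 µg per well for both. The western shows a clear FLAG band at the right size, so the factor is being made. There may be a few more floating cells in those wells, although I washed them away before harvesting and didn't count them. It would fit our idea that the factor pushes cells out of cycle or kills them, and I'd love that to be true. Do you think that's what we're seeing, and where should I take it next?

Probably not, or at least these data can't show it. GFP after an IRES is usually much dimmer, so weak expressers get counted as negative, and 1 µg of a larger plasmid contains fewer copies. The stock plasmid may also have a brighter GFP variant or stronger promoter, so this gap could appear with a harmless insert. At group meeting, say that the factor is expressed and its effect is still untested.

Next, compare it with the empty version of the same IRES-GFP vector and ideally a DNA-binding mutant, using equal molar amounts topped up with filler DNA. Count green cells at 24, 48 and 72 hours, keeping the floaters. Measure death with annexin V and a viability dye, and cycling with a two-hour EdU pulse, using a GFP-compatible kit because standard click chemistry quenches GFP.

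Less EdU or more death than in similarly bright control cells would give your idea real support.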